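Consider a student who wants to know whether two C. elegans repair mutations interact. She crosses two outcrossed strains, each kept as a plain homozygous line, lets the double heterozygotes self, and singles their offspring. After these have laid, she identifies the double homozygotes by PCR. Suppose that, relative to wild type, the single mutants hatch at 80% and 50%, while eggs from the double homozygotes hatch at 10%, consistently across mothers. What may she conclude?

The usual approach is to compare the double mutant with the product of the singles and credit any shortfall to the genotype. Its flaw appears when the mothers come from a balanced stock, because the parental balancer can affect apparent viability even after it has segregated away. That is the concern with slx-1; him-6, which looks completely lethal out of nT1 but is partly viable out of hT2. In such a case, you confirm the result through another route.

Now look at where her animals came from. Both parental strains were plain homozygous lines, and she found the doubles by genotyping the offspring of unbalanced heterozygotes. There was no balancer to have an effect, so she has nothing to rebuild.

She goes ahead as usual. Independence predicts 0.80 × 0.50 = 0.40, and she sees 0.10, a quarter of that. She reports a synthetic reduction in viability, with uncertainty estimated across mothers. A second allele would strengthen the attribution, as it would for any genetic interaction.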